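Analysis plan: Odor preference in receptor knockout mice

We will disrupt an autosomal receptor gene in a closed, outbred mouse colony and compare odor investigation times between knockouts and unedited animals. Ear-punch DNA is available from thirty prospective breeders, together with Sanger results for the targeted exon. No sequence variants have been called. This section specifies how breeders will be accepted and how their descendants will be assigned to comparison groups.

The usual approach accepts a reference trace as wild type and discards failed reactions. That misses any existing deletion of a primer site, because carriers yield normal sequence and homozygotes yield nothing. Null animals could then enter the control group and shrink the estimated effect.

We will therefore accept breeders of either sex only after measuring target copy number. Quantitative PCR will use a single-copy autosomal reference and a verified two-copy calibrator. After confirming near-perfect amplification efficiencies, we will calculate the ratio as 2^(−ΔΔCt), where ΔΔCt is the sample's target-minus-reference Ct difference less that of the calibrator. Ratios near 1 qualify, ratios near 0.5 exclude, and intermediate values will be repeated.

Failed reactions will be rerun with a neighboring exon and an unlinked control. Persistent target-specific failures will prompt deletion mapping and cDNA sequencing. No deletion is known in this colony, but an absence of failures will not clear it.

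Families will remain separate until offspring are rechecked. Assignment to the homozygous knockout group will require edited sequence, two copies and two parents carrying the edit.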